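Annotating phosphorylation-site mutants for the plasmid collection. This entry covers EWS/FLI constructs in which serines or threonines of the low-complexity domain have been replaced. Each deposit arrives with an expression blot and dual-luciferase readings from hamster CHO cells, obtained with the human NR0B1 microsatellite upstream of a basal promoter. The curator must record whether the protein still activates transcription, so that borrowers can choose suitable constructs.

1. Never enter "inactive" from these readings alone. A mutant nearly silent on the isolated repeat can equal wild type on the native promoter.
2. Test every deposit on both that reporter and about 1.6 kb of native NR0B1 promoter with the same repeat, including wild-type and EWS-deletion controls.
3. Record both scores, because averaging hides disagreement. Mark single-reporter activity "context-dependent."
4. Check representatives by knockdown and rescue in Ewing cells, because endogenous activity may be partial.

The precedent is one tyrosine mutant, so these comparisons must show whether phosphorylation-site mutants behave likewise.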